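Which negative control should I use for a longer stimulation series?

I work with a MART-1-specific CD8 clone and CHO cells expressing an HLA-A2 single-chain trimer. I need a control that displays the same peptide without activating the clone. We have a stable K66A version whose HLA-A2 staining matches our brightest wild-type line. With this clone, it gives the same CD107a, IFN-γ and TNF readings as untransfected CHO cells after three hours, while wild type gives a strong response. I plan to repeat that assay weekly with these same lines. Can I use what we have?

Best answer: Yes, use your K66A line.

K66A causes trouble when it is chosen because it disrupted somebody else's TCR. Hotspots mapped with one peptide transfer unreliably to another, and T cells are sensitive enough to respond to a partly impaired ligand. The substitution can also lower surface expression even though the peptide is tethered. For an untested TCR, V152E would be the better first construct, although it too would need validation.

Your mutant, however, already gives background on all three readouts with your own clone and peptide, at a density matching your brightest wild-type line. That rules out both residual activation and silence caused by low expression under your assay conditions. A new construct would add nothing.

Each week, run wild-type, K66A and untransfected CHO cells side by side with equal numbers of T cells. Coculture for three hours and measure CD107a, IFN-γ and TNF. Stain a spare aliquot of each line for HLA-A2, as you would with any stable transfectant, and report the wild-type response against the K66A control.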